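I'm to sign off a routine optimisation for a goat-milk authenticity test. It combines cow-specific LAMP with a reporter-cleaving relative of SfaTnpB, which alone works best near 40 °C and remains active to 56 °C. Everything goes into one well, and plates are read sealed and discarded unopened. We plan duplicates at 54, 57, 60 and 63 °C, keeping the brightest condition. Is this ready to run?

Carryover is everyone's fear with LAMP, but never opening the plates deals with its main route.

I'm less comfortable that two linked steps must share conditions, and every condition on offer favours the first. If the second releases many signal molecules per recognition event, the first need only tick over. Pushing it harder may gain nothing while disabling the readout.

Here all four temperatures suit the polymerase and sit near or beyond the nuclease's limit. We could get a dark plate and abandon a usable enzyme. SfaTnpB itself works alone at 55 °C yet fails there with Bst 3.0 LAMP, doing best at 46–48 °C in a diluted mix. Nobody has established why it fails, so for its relative I have only a suspicion.

The plan needs changing to test that. Our optimum may lie beneath both the standard LAMP window and the nuclease's own limit, where there is too little amplicon to see on a gel. I'll scan downward from 56 to 42 °C in 2 °C steps, with 1,000 copies and paired no-template wells. After titrating down any LAMP components that inhibit cleavage, I'll repeat the cooler points with a dilution series and keep the most sensitive one with clean controls, extending the range if an edge wins.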